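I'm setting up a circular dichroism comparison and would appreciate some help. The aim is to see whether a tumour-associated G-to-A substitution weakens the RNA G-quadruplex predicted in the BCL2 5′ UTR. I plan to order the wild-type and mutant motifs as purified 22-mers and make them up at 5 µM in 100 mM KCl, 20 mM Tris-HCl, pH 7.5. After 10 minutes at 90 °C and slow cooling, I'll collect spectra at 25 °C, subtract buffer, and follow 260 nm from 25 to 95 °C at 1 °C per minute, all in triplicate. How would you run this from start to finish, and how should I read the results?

Run it as planned, and use the difference in melting temperature as your main result. A reproducibly lower midpoint for the mutant means that the substitution destabilises the quadruplex formed by this motif.

Dissolve both RNAs under RNase-free conditions, set their concentrations from A260 using each sequence's extinction coefficient, and anneal them side by side, making three independent preparations of each. Scan from about 220 to 320 nm and subtract buffer recorded in the same cuvette. A 5 mm path should give a useful signal at 5 µM. Stopper the cuvette for melting, and record a cooling curve to see whether folding is reversible at your ramp rate.

Expect a parallel quadruplex to give a positive band near 260 to 265 nm and a trough near 240 nm. Ordinary RNA helices also give a positive band there, so confirm the assignment by replacing KCl with LiCl, which should markedly weaken a quadruplex. Fit each melt with folded and unfolded baselines, and report the midpoints and their difference with a confidence interval. If the wild type has not finished melting by 95 °C, repeat both RNAs at 1 to 10 mM KCl.

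A drop of several degrees, well beyond replicate scatter, is convincing. Similar spectra at 25 °C are compatible with that, because both RNAs may be fully folded at room temperature. A much weaker mutant band with no cooperative transition suggests substantial loss of the fold, while overlapping melts mean no detectable effect.

Could leaving out the flanks create the difference? Neighbouring sequence can shift stability or offer competing pairings, but both 22-mers have the same ends and differ by one base, so any difference comes from that substitution. How much of the full UTR is folded in cells is a separate question. For the stability of the quadruplex itself, these matched oligonucleotides are the right material.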